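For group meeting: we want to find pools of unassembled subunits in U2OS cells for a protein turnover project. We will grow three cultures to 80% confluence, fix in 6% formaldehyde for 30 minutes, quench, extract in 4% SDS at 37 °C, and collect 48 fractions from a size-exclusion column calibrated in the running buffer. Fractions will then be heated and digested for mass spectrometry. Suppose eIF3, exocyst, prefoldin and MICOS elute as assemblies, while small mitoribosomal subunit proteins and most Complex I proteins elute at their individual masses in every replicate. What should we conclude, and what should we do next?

In 4% SDS, a complex survives only if its subunits were covalently joined, so a protein at its individual mass was either free in the cell or assembled but never crosslinked. Three replicates cannot separate those cases, because a chemical bias would repeat too. The scale makes us suspicious. We could believe in spare copies of a few subunits, but most of Complex I and the small mitoribosomal subunit being free would leave these cells struggling to respire or translate in their mitochondria.

Could we have reversed the links during extraction? That should be slow at 37 °C, and four other assemblies survived. Their survival also argues against general fixation failure, while calibration in running buffer makes a gross sizing error unlikely. MICOS seems to show that mitochondria were fixed, but much of it faces the intermembrane space. The mitoribosome and Complex I's peripheral arm sit in the matrix, and the membrane arm offers few accessible lysines.

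So is there enough crosslinking per protein in there? Six percent is about 2 M, so the bath will not run out. However, only a small fraction is in the reactive, unhydrated form, and the matrix is packed with competing amines. Thirty minutes may leave too few bridges per subunit. If so, more reagent or time should move these proteins into assemblies, along with unrelated matrix complexes, whereas truly free pools should largely persist. We are unsure of that mechanism, but fairly confident that the pattern reflects incomplete capture.

We will record these proteins as probably under-crosslinked and withhold them from the turnover analysis. Next we will run a small fixation series, at 6% and 10% for 30 and 60 minutes, blotting pooled fractions for NDUFS1, a small mitoribosomal protein and HSP60 as a matrix control. We will consider a free pool only where HSP60 elutes assembled and the candidate's monomer fraction has stopped falling.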